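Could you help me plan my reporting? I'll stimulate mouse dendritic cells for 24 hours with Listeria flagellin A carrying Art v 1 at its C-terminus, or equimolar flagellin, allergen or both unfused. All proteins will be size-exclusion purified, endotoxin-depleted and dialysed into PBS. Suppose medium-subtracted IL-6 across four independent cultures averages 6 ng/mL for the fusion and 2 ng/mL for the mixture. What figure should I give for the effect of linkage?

The unfused mixture is the right comparator, because it supplies the same molar amounts of both proteins and differs only in whether they are joined. With medium already subtracted, the ratio is 6 divided by 2, and the difference is 4 ng/mL.

One might wonder whether attaching the allergen misfolds flagellin or covers its receptor-binding site. Losing receptor binding would lower the fusion's response, so it would not explain the increase you see. Any structural change caused by joining the proteins is also part of the effect of linkage, and your figure makes no claim about the mechanism.

For the uncertainty, calculate the fusion-to-mixture ratio within each of the four cultures, analyse the log ratios, and back-transform the mean and 95% confidence interval. That geometric mean may differ slightly from the ratio of the averages. Report that linkage increased IL-6 about threefold over the equimolar mixture at this dose and 24 hours (6 versus 2 ng/mL, n = 4).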